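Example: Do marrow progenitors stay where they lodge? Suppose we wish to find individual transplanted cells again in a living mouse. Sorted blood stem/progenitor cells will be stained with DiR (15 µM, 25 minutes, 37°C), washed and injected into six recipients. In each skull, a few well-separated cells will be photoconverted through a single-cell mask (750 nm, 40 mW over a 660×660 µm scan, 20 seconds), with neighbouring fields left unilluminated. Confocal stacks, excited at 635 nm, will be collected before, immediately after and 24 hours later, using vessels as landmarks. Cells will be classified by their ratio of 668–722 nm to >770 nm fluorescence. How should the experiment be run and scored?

The method depends on a converted cell remaining distinguishable for a day, so the first concern is that its ratio might drift back. Photoconversion of a cyanine such as DiR is a chemical alteration of the chromophore, leaving a shorter-wavelength emitter, and cells have no plausible route for rebuilding the original dye. There is also no substantial reservoir of fresh DiR after washing. Misclassification would require preferential loss of most of the product, which is unlikely within 24 hours for a lipophilic, membrane-retained label. Division dims both channels together, and the one or perhaps two divisions possible should leave the ratio largely intact.

The opposite error would be accidental conversion of other cells. The mask and the choice of well-separated targets restrict deliberate illumination, while a few low-power stacks at 635 nm should convert little compared with 20 seconds near the absorption peak. Unilluminated neighbouring fields will reveal any drift from imaging or time in the marrow.

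The experiment can therefore run as planned. Laser power and detector gains should stay fixed, with each target's position and depth mapped against the vessels. Background-subtracted ratios from the before and immediately-after stacks should define a threshold between the two populations, and only targets that clearly cross it should be followed. At 24 hours, the original site and surrounding volume should be searched, accepting only cell-shaped objects with adequate signal.

Converted cells should retain a clearly raised ratio while unilluminated cells remain low. A converted cell within registration error of its original position, roughly a cell diameter, is scored as retained, one farther away as displaced, and an adjacent converted pair as a probable division. A missing cell is scored as not recovered, since departure and death cannot be separated. These proportions, reported per mouse, measure local residence over one day.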